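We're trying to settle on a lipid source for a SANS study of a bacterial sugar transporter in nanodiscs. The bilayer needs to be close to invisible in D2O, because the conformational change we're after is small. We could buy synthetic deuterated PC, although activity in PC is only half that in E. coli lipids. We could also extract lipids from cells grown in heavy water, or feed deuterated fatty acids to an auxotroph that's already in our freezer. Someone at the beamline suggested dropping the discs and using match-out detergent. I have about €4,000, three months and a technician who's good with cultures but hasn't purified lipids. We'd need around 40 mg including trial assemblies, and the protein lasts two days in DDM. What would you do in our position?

I'd grow E. coli in heavy water with deuterated glycerol and use its polar lipid extract. That keeps the lipids your transporter prefers, labels both heads and tails, and needs no chromatography.

- Spend the first month rehearsing with unlabelled cells while adapting small cultures through 50%, 80% and full D2O minimal medium.
- Grow one litre with about 5 g of glycerol-d8, harvesting in late exponential phase. Expect roughly 50 to 100 mg of phospholipid. Allow €2,000 to €2,500 for isotopes, subject to quotes.
- Extract by Bligh and Dyer, precipitate the phospholipids with cold acetone, and check them by TLC and phosphate assay. Confirm transporter activity by week eight.
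- Measure empty discs at several D2O concentrations. Fully deuterated tails slightly overshoot D2O, and heads and tails match differently, so ask the beamline scientist to simulate the residual signal before the main growth. Including some ordinary glycerol lowers the labelling if needed.

The scaffold protein also needs matching out, at roughly 70 to 75% deuteration, or its signal could swamp your change. Contact the facility's deuteration lab now, since it may supply scaffold, and even lipids, through a proposal. Otherwise, reserve the remaining money for expressing it. Measure both conformations from one disc preparation so that differences in lipid loading don't mimic a structural change.

Synthetic deuterated PC is my fallback if the extract fails, provided the transporter still reaches both states, but price 40 mg first. The auxotroph is better when you need defined chains, although feeding fatty acids alone leaves the headgroups visible. Match-out DDM gives a very clean background, but with two days' stability I'd choose it only if you can do the final purification on site and show that the change occurs in detergent.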